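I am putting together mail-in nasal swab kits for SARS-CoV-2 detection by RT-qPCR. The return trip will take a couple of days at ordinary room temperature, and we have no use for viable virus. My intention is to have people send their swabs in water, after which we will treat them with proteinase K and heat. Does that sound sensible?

Add the protease before mailing the kits: each tube gets 1 mL of nuclease-free water with 0.4 mg/mL proteinase K. Even this dilute, it remains usable for around two weeks. Your version leaves nasal RNases working in the mail, whereas enzyme water preserves viral RNA for about three days. It also lets you heat returns without uncapping, at 37°C and then 75°C for half an hour apiece. Presume they are infectious until you validate inactivation. Supporting data are few, so verify performance using paired patient swabs under real postal conditions.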